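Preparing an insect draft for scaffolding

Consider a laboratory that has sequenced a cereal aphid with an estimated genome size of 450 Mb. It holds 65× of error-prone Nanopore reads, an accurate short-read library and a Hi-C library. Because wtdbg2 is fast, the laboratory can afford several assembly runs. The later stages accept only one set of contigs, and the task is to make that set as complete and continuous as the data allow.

Assemblies made from the same reads by the same program are not necessarily redundant. In wtdbg2, seeds may be ordinary k-mers or homopolymer-compressed k-mers, in which each run of identical bases counts once. The resulting drafts can lack different genes and end their contigs at different positions. Selecting the higher score discards whatever only the other draft assembled, whereas merging can retain some of it.

1. Produce both drafts, with `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`. Begin with a read length threshold of `-L 15000`, relaxing it if coverage becomes inadequate.

2. Establish whether they differ in content. After identical BUSCO analyses, compare the genes by identifier. If U genes are complete only in the weaker draft and N were searched, U/N is a rough ceiling on the improvement. Two equal totals can still conceal a substantial U. Align the drafts to locate bridged breaks, and omit merging if there are neither genes nor joins to gain.

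3. Merge with quickmerge. The more complete draft is the query, the initial minimum alignment length is `-ml 10000`, and the anchor cutoff `-l` lies near the other draft's N50. Expect only partial transfer of genes.

4. Evaluate the product against both inputs at an equal level of polishing, since base errors lower BUSCO scores. Require gains in completeness and contiguity, a reasonable total length and little additional duplication. Incorrect joins also increase N50.

5. Polish, for example with three Racon rounds and then three short-read Pilon rounds. Remove haplotigs using thresholds read from the sample's coverage histogram.

6. Verify content against short-read k-mers, and repair misjoins using the Hi-C contact map.

Evidence for the procedure is limited, and it is untested on high-accuracy long reads. An unmerged assembly from another program, such as Flye, may be superior and belongs in the evaluation.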